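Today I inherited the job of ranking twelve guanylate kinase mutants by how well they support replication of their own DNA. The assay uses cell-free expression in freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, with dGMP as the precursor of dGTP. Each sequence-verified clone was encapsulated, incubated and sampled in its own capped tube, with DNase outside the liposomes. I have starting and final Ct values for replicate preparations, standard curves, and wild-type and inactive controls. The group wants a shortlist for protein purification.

I first need to know whether the amplification in a sample belongs to the mutant on its label. With this enzyme, that can fail when different genotypes share a suspension. Nucleotide products can apparently leave one liposome and support replication in another, charge notwithstanding. For a pooled selection I would start with about 30 mol% cholesterol and measure that feeding by combining separately made active and inactive liposomes.

But each of these tubes holds one clone. Any nucleotide that moves between liposomes reaches the same genotype, and none can reach another tube. No mutant can borrow from a better one, so I can analyze the existing data in the ordinary way.

First, I will check the standard curves and no-template controls, and make sure the sample Ct values lie within the calibrated range. The curves give me E, the amplification factor per cycle.

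Second, I will calculate A = E^(Ct_start − Ct_end) for every tube, correcting for any difference in dilution between the two samples. I will also check that starting DNA amounts are similar, since unequal loading could affect fold amplification.

Third, I will confirm that wild type amplifies and that the inactive control stays near A = 1. That tells me the signal depends on a working kinase.

Fourth, I will divide each mutant's A by the wild-type value from the same batch. I will average the logarithms of those ratios across preparations and plot the individual values to show their spread.

Finally, I will rank the mutants, treating differences smaller than the replicate scatter as unresolved, and send the leading ones for purification. The ranking reflects expression as well as catalysis, which the purified proteins will help separate. I need no new membrane or extra liposome experiment to deliver this shortlist.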